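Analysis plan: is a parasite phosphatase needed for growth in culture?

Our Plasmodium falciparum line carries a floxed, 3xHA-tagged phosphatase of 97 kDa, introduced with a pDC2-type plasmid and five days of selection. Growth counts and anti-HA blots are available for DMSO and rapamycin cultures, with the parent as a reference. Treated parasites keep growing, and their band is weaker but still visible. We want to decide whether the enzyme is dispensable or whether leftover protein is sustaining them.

Neither conclusion will be drawn until the remaining band is identified. Such plasmids often encode 3xHA-Cas9, which can survive selection and appear near 168 and 95 kDa. If the lower band merges with an equally bright target, total loss resembles a halving. The parent cannot disclose this.

If the map confirms HA on Cas9, we will repeat the blot with stage-matched parent, DMSO and rapamycin samples, plus a line expressing that Cas9 as its sole HA-tagged protein. This added control must display the 168 kDa band. We will run the gel long, image the full membrane and confirm excision by PCR.

The phosphatase will be the band that neither control contains and that excision removes. Rapamycin-insensitive bands shared with the Cas9 control will be left out of densitometry. Because the lower band's origin is inferred from limited evidence, we will also use plasmid PCR and anti-Cas9, which may miss fragments. Unresolved bands will require a phosphatase-specific antibody or a verified Cas9-free clone.

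Continued growth will support dispensability in culture only if the identified phosphatase band is lost.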